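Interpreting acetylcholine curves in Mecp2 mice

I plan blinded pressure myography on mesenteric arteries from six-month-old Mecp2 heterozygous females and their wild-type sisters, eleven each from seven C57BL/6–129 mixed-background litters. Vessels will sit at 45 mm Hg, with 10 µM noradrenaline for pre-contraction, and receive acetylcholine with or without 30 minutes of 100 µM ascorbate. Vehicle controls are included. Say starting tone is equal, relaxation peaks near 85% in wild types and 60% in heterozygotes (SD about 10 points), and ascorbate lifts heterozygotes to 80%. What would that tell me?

The 25-point deficit is roughly six times its standard error of about four points, and equal starting tone makes the curves comparable. A mixed background could affect vascular responses, but sisters from seven litters draw on the same segregating alleles, so it should mainly add scatter. Vehicle controls account for time in the bath. Ascorbate recovers 20 of the 25 points within half an hour, which shows that the vessels can still dilate and argues against fixed structural damage.

The heterozygotes would therefore have impaired endothelium-dependent relaxation that is largely and rapidly reversible by an antioxidant, most likely because oxidative stress is reducing the availability of nitric oxide.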